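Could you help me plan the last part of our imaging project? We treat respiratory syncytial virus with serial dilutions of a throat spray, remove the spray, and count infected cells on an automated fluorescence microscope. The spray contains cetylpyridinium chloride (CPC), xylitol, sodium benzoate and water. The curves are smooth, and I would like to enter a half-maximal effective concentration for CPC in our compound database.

Most people would convert the dilutions to CPC concentrations and fit the curve. That could greatly understate potency, because benzoate can suppress CPC while killing nothing itself.

Instead, image parallel series of pure CPC, CPC plus benzoate at the spray's ratio, and the spray. Match CPC concentrations, pH, soil load and exposure time. If benzoate shifts the curve toward higher concentrations beyond replicate variation, it is antagonizing CPC. Check whether that shift reproduces the spray's curve, since the limited evidence concerns another virus. Enter only the pure compound's value under CPC.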